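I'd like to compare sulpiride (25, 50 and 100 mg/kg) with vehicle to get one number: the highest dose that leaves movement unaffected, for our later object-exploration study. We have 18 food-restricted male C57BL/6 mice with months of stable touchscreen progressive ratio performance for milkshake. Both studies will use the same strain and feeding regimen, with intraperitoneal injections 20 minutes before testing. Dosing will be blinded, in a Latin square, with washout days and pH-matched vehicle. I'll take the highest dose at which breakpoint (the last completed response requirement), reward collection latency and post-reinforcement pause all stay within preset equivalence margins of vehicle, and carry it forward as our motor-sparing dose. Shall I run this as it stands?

I need a dose that spares movement during object exploration, and the evidence would come from progressive ratio performance. Blinding, the Latin square, washouts and matched vehicle cover bias, order and injection effects. Preset equivalence margins mean noisy data won't pass as evidence of no effect. Strain, feeding, route and injection interval all carry over.

Breakpoint mixes motivation with motor capacity, so sulpiride could lower it in a mouse that moves normally. That would push me towards an unnecessarily low dose. Collection latency and pausing help with interpretation, but I'm more concerned about the opposite error. Could all three stay normal at a dose that reduces exploration?

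These measures work as motor checks within the touchscreen task because they sample the very actions that task requires. Here, hungry mice have rehearsed those actions for months, over short distances, with cues and milkshake prompting them. Extensively trained, cued responses tend to become less sensitive to dopamine blockade, and strong cues can elicit brisk movement even when spontaneous movement is reduced. Object exploration has none of that support. The mouse must initiate its own movement across an arena without a food reward, which is just the sort of behaviour D2 antagonism can suppress.

Does post-reinforcement pause rescue the plan? It comes closest to measuring initiation, but it still times the restart of a practised, rewarded sequence. Tighter margins wouldn't help either, since they would only measure that same behaviour more strictly. I don't know that sulpiride will separate the two behaviours at these doses, but nothing in this design would reveal it. A dose could pass, reduce object visits later, and be misread as affecting novelty seeking or memory.

I wouldn't run this as it stands. I'd test the same doses and vehicle on spontaneous locomotion in the exploration arena without objects, starting 20 minutes after injection and lasting as long as the planned test. Because repeated exposure lowers activity and could hide suppression, I'd use separate dose groups, sized for equivalence, with the same arena familiarity as the later animals. I'd carry forward the highest dose that keeps distance, speed and immobility within the preset margins, accepting that none of the three may qualify.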